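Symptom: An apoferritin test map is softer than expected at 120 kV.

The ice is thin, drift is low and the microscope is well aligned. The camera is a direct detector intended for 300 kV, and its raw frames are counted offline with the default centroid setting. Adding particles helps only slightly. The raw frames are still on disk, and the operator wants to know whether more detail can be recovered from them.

**Likely cause.** Slower electrons more often leave large patches of charge. The hottest pixel apparently remains close to the entry site, but a faint skirt, which simulations attribute to backscattering, biases the centroid. Taking the unweighted middle of the patch is worse still.

**Diagnosis.** Threshold the sparse frames after gain correction and label each connected patch. Make separate reconstructions by patch size, with the same particles, alignments and number of events. A sudden decline in half-map Fourier shell correlation (FSC) identifies your cutoff. Try five pixels first.

**Remedy.** Recount using two rules. Below the cutoff, leave the sub-pixel centroid in place. At or above it, deposit 1/N in each of the patch's N pixels, so that an eight-pixel patch adds one eighth to each. This retains the electron's coarse information while muting its high-frequency noise. The general weighting is I^p/ΣI^p for pixel intensity I, but the flat setting, p = 0, is preferred at 120 kV. Further filtering achieves little. Do not spread the small patches too.

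**If only point output is possible.** Switch large patches to their hottest pixel, which is clearly better than their centroid though inferior to spreading. Flag them and form a separate image. Multiply its Fourier transform by sqrt[(SNR_large/SNR_small) × (NPS_small/NPS_large)], then add the small-patch data. Use each class's noise power spectrum for NPS, and its equal-count value of 2FSC/(1 − FSC) for SNR.

**Confirming the fix.** With every event included and alignments locked, plot recounted SNR over default SNR. The ratio should rise above one at high frequencies. Trust this over a knife-edge test, which can be unstable. Afterwards, redo motion correction and all later stages so that alignment benefits as well.

**Limits.** Overall resolution may improve by only a tenth of an ångström or so before realignment, and chromatic aberration remains. This advice derives from one type of detector, so verify which rule wins on yours.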